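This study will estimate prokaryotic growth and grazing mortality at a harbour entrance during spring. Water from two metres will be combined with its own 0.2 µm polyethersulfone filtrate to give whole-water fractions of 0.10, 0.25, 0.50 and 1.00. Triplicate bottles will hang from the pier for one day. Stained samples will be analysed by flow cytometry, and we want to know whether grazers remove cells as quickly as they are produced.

Starting abundance. We will assume that the diluent carries 12% of ambient prokaryotes, with plausible limits of 9-15%. For ambient count N, whole-water fraction D and passage f, we expect N₀ = N × [D + (1 − D) × f]. The diluted treatments should therefore begin at 21%, 34% and 56% of ambient. Using D alone would add roughly 0.7 per day to growth in the most dilute treatment and nothing in whole water, inflating both fitted rates.

Measurements. Because the default has a narrow evidence base, each batch will have its own f, calculated as filtrate count divided by ambient count. The detection threshold will include dim cells. Every bottle will be counted at time zero and checked against the prediction. Filtrate counts will not be subtracted as blanks.

Rates. We will regress ln(Nₜ/N₀)/t on D using measured counts. The intercept estimates growth, and the negative slope estimates grazing.

Interpretation. Cells that cross the membrane are unusually small and taxonomically distinct, so dilution also alters the community. Bottles of filtrate alone will show whether these cells multiply.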